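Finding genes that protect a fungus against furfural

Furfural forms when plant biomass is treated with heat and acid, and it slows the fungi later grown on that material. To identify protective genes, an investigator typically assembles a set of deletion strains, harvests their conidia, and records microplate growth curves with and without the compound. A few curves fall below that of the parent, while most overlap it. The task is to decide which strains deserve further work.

An overlapping curve is insufficient grounds for rejecting a strain. Some deletions leave microplate growth apparently normal while plainly impairing growth on furfural agar. If only the liquid hits are followed up, these strains are lost. **Every strain must therefore be tested on agar before any is rejected.**

*Calibration.* Expose wild type to 0, 15, 30 and 60 mM in each format. Retain a moderate and a strong dose, since a phenotype may emerge at only one. Hold the carbon source constant, as it alters tolerance.

*Solid medium.* Spot equal inocula on treated and untreated agar in three independent replicates, alongside wild type. Measure radii over several days. At 60 mM even wild-type Neurospora may remain stalled for most of two days, so allow for recovery. Note the delay, fit the slope once extension begins, and calculate:

S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate)

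An S below one denotes sensitivity beyond ordinary slow growth.

*Liquid medium.* Read parallel microplates at 15-minute intervals for about 20 hours, subtracting matched blanks and initial absorbance. Report lag delay (treated minus untreated time to detectable growth) and inhibition (1 − treated/untreated endpoint absorbance). A mutation can affect either alone, a distinction lost in area under the curve.

*Selection.* Derive thresholds from wild-type replicate variation. Reproducible sensitivity on any measure qualifies a strain, whereas rejection requires negative results in both formats.

*Confirmation.* Complement each hit in the format that exposed it, count germinated conidia at four and six hours, and retest on the intended substrate. Constitutive expression can show whether the gene also raises tolerance.

Evidence for the discrepancy is limited, and its cause and frequency are unknown. Agar may have blind spots too, so compare the formats directly for each new fungus or inhibitor.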